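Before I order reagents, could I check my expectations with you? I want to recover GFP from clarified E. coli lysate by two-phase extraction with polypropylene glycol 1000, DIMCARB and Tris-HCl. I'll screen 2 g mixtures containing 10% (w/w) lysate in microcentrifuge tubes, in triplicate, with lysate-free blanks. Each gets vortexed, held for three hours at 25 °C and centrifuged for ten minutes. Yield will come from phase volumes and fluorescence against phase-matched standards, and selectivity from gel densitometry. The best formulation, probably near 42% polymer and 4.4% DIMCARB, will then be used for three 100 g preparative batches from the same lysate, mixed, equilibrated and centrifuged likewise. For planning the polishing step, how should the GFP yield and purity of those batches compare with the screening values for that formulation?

At fixed composition and temperature, partition coefficients and phase volume ratios do not depend on batch size. A difference would have to come from a reagent or handling step acting differently in the two vessels.

The tube wall and liquid interface can adsorb protein, and both are larger per gram in the screen. However, plastic binds roughly a microgram of protein per square centimetre or less, whereas 0.2 g of lysate probably supplies hundreds of micrograms to milligrams. Host proteins also compete for those sites, so GFP losses should be slight. PPG is viscous and can precipitate some host protein at the interface, but that follows composition and should recur in proportion. Its viscosity could slow mixing and settling in a deeper vessel, yet thorough dispersion, three hours of equilibration and centrifugation at the same relative force should remove that difference. A persistently cloudy phase would reveal an exception.

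DIMCARB also makes the mixture alkaline and can release carbon dioxide and dimethylamine, while PPG becomes less water-soluble on warming. Either could shift the phase boundary, but this would require appreciable vapour loss or a temperature difference between scales. Capped vessels and centrifugation near 25 °C make both unlikely. GFP tolerates moderate alkalinity, and it sees the same Tris, amine and lysate for the same time at both scales. Phase-matched standards account for effects of the medium on fluorescence.

The 100 g batches should therefore give essentially the same percentage yield and purity as the screen, probably within a few percentage points, with much of any difference arising from reading small phase volumes. Polishing can be planned around the screening purity and GFP concentration, with about fifty times the phase volume and GFP mass per batch. The GFP is expected in the lower, DIMCARB-rich phase, so allow for buffer exchange before a salt-sensitive step such as ion exchange.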